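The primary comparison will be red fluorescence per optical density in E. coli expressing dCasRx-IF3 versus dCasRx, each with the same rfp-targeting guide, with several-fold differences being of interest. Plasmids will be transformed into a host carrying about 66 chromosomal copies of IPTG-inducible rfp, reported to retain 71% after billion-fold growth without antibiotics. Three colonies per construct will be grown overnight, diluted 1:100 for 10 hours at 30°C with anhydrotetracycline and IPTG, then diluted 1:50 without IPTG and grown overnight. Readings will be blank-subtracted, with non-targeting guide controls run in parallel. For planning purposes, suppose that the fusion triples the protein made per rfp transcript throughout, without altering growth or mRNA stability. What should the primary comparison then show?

Fluorescence per cell depends on gene dosage, transcription, translation and dilution by growth, so dosage is the first competitor to size up. A billion-fold expansion is about 30 generations, making 71% retention a loss of roughly 1% per generation. Colony formation and the three cultures total roughly 45–50 generations, leaving about 55–60% of the copies. With equal growth, that loss should be shared. Erasing a threefold effect would require the fusion clones consistently to carry a third as many copies as the controls, which is unlikely across three colonies each.

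Removing IPTG is the other concern. The final 1:50 dilution permits about 5.6 doublings with much less induction, so stable RFP made earlier is diluted up to fiftyfold. Both strains undergo the same dilution, however, and any residual synthesis retains the threefold advantage. The overnight period also allows RFP to mature. Cellular autofluorescence would compress the ratio only if it approached the control signal, which is unlikely in the red channel with dozens of induced copies.

The fusion should therefore give about three times the red fluorescence per optical density of dCasRx alone, with some colony-to-colony scatter from copy number.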